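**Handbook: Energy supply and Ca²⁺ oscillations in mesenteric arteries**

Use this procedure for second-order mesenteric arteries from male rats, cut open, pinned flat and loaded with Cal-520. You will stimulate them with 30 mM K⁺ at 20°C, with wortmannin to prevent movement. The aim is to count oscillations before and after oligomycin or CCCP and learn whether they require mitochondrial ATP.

1. **Prepare six groups.** Use vehicle, 1 µM oligomycin and 1 µM CCCP, each with or without 10 µM MitoTEMPO. In this preparation, oligomycin suppresses oscillations at least partly through reactive oxygen species (ROS), so matching drug effects do not establish ATP loss. The antioxidant reduces only oligomycin's effect. Other labs' results are mixed, so verify this on our rig.
2. **Match all recording times.** Vehicle and MitoTEMPO-only arteries must continue oscillating, or rundown could pass for inhibition.
3. **Measure total ROS alongside superoxide.** A superoxide indicator alone can overlook the rise.
4. **Look for relief beyond MitoTEMPO's own effect.** Inhibition relieved this way must not be reported as ATP dependence, although partial relief allows both causes.
5. **Verify negative results.** If there is no relief, confirm that MitoTEMPO prevented any ROS rise. If oligomycin does nothing, confirm its activity before using it as usual. An inactive reagent could explain either outcome.
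6. **Follow up persistent inhibition.** It does not prove an energy shortage, so assay ATP in those groups.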